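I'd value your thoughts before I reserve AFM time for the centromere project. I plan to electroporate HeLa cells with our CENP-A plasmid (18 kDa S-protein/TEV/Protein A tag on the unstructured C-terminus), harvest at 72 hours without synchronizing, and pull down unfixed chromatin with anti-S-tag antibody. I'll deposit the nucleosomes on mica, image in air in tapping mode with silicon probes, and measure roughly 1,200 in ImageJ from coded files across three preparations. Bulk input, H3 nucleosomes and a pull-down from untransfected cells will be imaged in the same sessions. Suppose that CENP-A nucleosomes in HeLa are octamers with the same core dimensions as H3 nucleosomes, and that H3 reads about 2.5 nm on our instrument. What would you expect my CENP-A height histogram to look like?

Let's imagine we get a misleading height while all our controls look fine. H3 and input track the probe, mica and drying, and the untransfected pull-down shows background. None shows what is attached specifically to tagged nucleosomes.

Could the tag itself raise them? Two copies add 36 kDa to a particle of roughly 200 kDa. Even packed evenly into the core, that would increase its dimensions by only about 6%, or roughly 0.15 nm. On a flexible terminus, the tag is more likely to dry onto the mica beside the core, and it leaves the histone fold intact. Since we measure peak height, we'd expect it to affect footprint and volume more than our histogram.

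What about retained antibody? It can bind both the S-tag and Protein A, and IgG is large enough to see. But dried IgG lies about as low as a nucleosome, so it should mostly add a neighboring lobe. To move the main peak, it would have to sit on top of a large share of the cores, which is unlikely. We should still check the eluate for IgG and apply the same shape criteria to every sample.

So we expect one main peak near 2.5 nm, largely overlapping H3 and bulk input, with a spread of roughly a few tenths of a nanometer and perhaps a small high tail from bound protein or overlapping particles. We wouldn't expect a separate half-height population or a substantial upward shift. It is reasonable to reserve the AFM time.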